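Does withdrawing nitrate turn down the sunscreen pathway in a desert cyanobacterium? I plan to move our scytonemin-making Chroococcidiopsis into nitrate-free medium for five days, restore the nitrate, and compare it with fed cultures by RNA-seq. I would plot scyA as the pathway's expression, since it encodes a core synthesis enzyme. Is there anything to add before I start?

You have scyA standing in for a whole cluster without evidence that it can. In one nitrogen-starved Microcystis strain, microcystin genes read lower, higher or unchanged while product per cell declines, so one gene can hide or invert the apparent response. Your cluster needs its own evidence. Plot every gene from strand-specific libraries beside scytonemin per cell, sampling three starved and three fed cultures daily through recovery. That schedule hasn't been tested against lighter ones. If scyA stays flat, write "no detectable change in scyA" and judge the pathway from the full set.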